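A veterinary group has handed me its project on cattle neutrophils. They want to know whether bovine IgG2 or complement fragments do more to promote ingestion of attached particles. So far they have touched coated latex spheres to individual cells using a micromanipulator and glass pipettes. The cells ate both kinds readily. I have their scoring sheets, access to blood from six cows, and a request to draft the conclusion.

What these sheets establish is that the cells can eat a sphere that is held against them. With human neutrophils, such delivery can make C3b look as good as IgG, despite its weaker internalization in suspension. I cannot assume cattle share that ranking, so I need to measure theirs with cells and spheres colliding freely.

The spheres need a covalent Atto647 oligonucleotide tag and equal opsonin densities, alongside an uncoated control. I will start with ten per cell, shaken without serum at 37°C for 20 minutes, and reduce the coating if uptake has plateaued. Each tube then goes on ice and is divided for ten minutes with either buffer or 1 µM complementary strand carrying BlackBerry Quencher. Fixation and cytometry follow.

Only enclosed spheres are protected from quenching. For each cow, I will therefore compare (Q/U − r)/(1 − r), where Q/U is quenched over unquenched mean signal for the whole neutrophil gate after background subtraction. Free spheres supply the corresponding ratio r, which should be near zero. This assumes ingestion leaves the dye's brightness unchanged, and I will confirm sphere location by confocal microscopy.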